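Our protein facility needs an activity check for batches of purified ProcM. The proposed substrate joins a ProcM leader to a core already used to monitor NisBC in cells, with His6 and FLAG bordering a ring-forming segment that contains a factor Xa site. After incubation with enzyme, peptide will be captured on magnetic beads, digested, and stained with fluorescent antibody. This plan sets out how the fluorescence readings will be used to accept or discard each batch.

The substrate will be qualified before any batch is judged. Tags next to a ring are part of what a synthetase acts on, and densely charged FLAG can be acceptable to NisBC while leaving ProcM apparently inactive. Adopting the core unchanged could therefore lead us to discard good enzyme.

We will prepare a matched substrate bearing the more neutral HA tag and test both with a batch known to modify a natural precursor. Evidence favoring HA is sparse and may not carry over to purified enzyme, so this comparison will determine the choice.

Peptides will be captured through His6 and stained for the other tag. Percent resistance will equal digested fluorescence divided by mock-digested fluorescence, multiplied by 100. Enzyme-free reactions and alanine substitutions at each bridging residue will set the baseline. Partial protection with threonine replacing serine will support catalyzed closure. We will verify dehydration by its 18 Da loss and the ring by fragmentation.

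Acceptance limits will be set only on a substrate that passes these checks. Failure on the FLAG peptide alone will not disqualify a batch.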